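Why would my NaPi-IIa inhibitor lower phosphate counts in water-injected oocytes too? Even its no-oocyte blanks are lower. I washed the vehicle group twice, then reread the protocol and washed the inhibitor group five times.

The unequal washing is almost certainly the cause. Your no-oocyte blanks have no transporter to inhibit, so their lower counts point to five washes removing more leftover tracer than two. The same would lower the water-injected counts and exaggerate any inhibition in your NaPi-IIa oocytes.

Repeat with five washes for every group, using the same volume and timing. About 3 to 4 mL of ice-cold, sodium-free buffer per wash is reasonable, with 1 to 2 mM unlabelled phosphate to displace surface-bound tracer. Run vehicle and inhibitor at matched DMSO on expressing oocytes, water-injected oocytes and blanks, with eight to ten oocytes per group from one batch. Stagger the starts so uptake times match, and transfer each oocyte to its own vial in the same small volume, since carried-over liquid adds background. Count a sample of the last wash to confirm that it's near background.

For a quick check before using more oocytes, run blanks alone with vehicle or inhibitor, each washed two or five times. The counts should follow wash number regardless of compound. Only if the water-injected oocytes still show a drop after matched washing would I look at an effect on their endogenous phosphate uptake. In either case, subtract the water-injected mean from the expressing group given the same treatment.

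I wouldn't take a percentage inhibition from the existing run, because an empty blank can't correct for tracer clinging to an oocyte.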